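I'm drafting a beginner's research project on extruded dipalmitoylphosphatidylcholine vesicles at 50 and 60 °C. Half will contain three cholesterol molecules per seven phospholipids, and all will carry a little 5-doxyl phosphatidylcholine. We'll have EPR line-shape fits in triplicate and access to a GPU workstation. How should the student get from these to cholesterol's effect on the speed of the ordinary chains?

Have the student calculate those chains' motion directly. In simulations of this lipid, cholesterol strongly orders carbon 5 with almost unchanged effective correlation time, although the label slows roughly twofold. Different labs get different results, so check yours.

Run each labelled mixture at both temperatures, with independent repeats. Track the direction perpendicular to both nitroxide N–C bonds, and that perpendicular to both host C–H bonds at carbon 5. Fit each P2 autocorrelation with two exponentials plus a plateau, giving squared order from the plateau and time from the amplitude-weighted decay. Transfer the measured slowdown only if both times scale alike within small errors.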